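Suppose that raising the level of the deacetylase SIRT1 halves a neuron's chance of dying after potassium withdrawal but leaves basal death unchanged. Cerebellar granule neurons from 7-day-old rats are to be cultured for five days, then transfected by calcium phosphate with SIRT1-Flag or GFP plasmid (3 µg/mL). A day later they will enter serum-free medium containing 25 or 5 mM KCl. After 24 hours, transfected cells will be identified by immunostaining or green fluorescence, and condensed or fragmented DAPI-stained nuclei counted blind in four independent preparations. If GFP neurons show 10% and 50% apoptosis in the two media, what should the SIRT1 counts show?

The SIRT1 neurons should show about 10% apoptosis in 25 mM KCl and about 25% in 5 mM KCl, with some scatter between preparations. Basal death is unchanged, while the 50% risk after potassium withdrawal is halved. Because only transfected cells are scored, the low efficiency of calcium phosphate transfection will not dilute the effect.

Could the Flag tag, which GFP lacks, add protection of its own? To shift these counts, it would have to interfere appreciably with apoptosis, and there is no reason to expect that of an eight-residue epitope with no catalytic activity. Survival in low potassium should therefore rise from about 50% to 75%, reflecting protection by SIRT1.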